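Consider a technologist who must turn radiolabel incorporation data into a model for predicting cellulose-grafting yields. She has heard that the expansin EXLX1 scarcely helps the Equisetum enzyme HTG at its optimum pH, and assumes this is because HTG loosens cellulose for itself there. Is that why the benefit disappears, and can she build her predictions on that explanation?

The pattern is real: in vitro, stimulation is largest at pH 4.5, insignificant at the optimum of 5.5, and moderate at 6–6.8. The dip remains unexplained, however, and loosening by HTG is only one possibility. Her model should rest on measurements, and a single enhancement factor taken at 5.5 would underpredict the benefit on both sides. She should measure linear rates in triplicate at pH 4.5, 5.5, 6.0 and 6.8, with and without 0.013 mg/mL EXLX1, then enter a separate baseline, difference and ratio for each pH.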